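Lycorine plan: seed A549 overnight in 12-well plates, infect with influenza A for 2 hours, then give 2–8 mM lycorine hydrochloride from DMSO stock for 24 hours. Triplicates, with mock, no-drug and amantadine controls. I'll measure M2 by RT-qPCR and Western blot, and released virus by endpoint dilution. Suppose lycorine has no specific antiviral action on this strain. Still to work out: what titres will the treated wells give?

Endpoint dilution counts infectious virus, and making that virus requires living cells with working ribosomes. Lycorine inhibits eukaryotic protein synthesis and harms cultured cells at roughly micromolar to tens of micromolar concentrations. Could toxicity matter over 24 hours? At 2–8 mM, the dose is around a hundred to a thousand times higher, so translation will stop early and most cells will be dead or dying by harvest. Even a 100 mM stock would also add 2–8% DMSO.

Titres in treated wells will therefore be several logs below the no-drug control, probably near the detection limit at every dose, despite the lack of specific antiviral action. M2 RNA and protein will fall too, and the amantadine and mock controls won't reveal why. Carried-over lycorine may also kill indicator cells at low dilutions and resemble viral damage.

First, check whether mM should have been µM. Then measure 24-hour viability in uninfected A549 across roughly 0.1–50 µM, with matched DMSO, and test antiviral activity only at doses that leave about 90% viability.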